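After days of toxin treatment meant to remove dendritic cells, an engineered mouse with inflamed lungs can have about as many as ever. The conventional kinds really have fallen. But inflammatory dendritic cells have increased, and a broad flow cytometry count includes both.

Now take the kinase Akt, which binds a tiny share of a cell's TSC protein complexes. Insulin appears to change the composition of that share substantially. Collect all the complexes, and the untouched majority swamps the difference. You see it when you collect only those attached to Akt. In both cases, a strong response disappears among things that don't share it.

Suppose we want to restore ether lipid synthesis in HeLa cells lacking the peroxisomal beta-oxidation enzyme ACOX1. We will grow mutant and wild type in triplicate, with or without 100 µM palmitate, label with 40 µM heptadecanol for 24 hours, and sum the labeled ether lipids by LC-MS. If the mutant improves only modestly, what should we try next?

Before raising the dose, ask what went into that sum, because any part that stands still reduces the fold change of the whole. Ours contains phosphatidylethanolamine, PE, and phosphatidylcholine, PC. The mutant's ether PE is like the Akt-bound pool, and its ether PC is like the untouched majority. As with the lung count, we could abandon a treatment that works, although here the response is diluted and not cancelled. And we need no new purification, since the instrument already distinguishes the classes.

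No analogy could tell you which class responds, so learn this. In HeLa cells lacking HSD17B4, another peroxisomal beta-oxidation enzyme, palmitate restores ether PE synthesis almost fully and leaves ether PC unchanged, so our ACOX1 mutant probably behaves likewise, though that needs checking. In wild type, it markedly lowers labeled ether PC, for unsettled reasons.

So reanalyze by class. Make PE(O-39:7) your primary marker and report PC(O-37:4) separately. Normalize each to its class standard and to protein, and subtract matched cultures without heptadecanol. Then judge rescue by the rise in the mutant's own PE marker, comparing its level with both untreated and supplemented wild type.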